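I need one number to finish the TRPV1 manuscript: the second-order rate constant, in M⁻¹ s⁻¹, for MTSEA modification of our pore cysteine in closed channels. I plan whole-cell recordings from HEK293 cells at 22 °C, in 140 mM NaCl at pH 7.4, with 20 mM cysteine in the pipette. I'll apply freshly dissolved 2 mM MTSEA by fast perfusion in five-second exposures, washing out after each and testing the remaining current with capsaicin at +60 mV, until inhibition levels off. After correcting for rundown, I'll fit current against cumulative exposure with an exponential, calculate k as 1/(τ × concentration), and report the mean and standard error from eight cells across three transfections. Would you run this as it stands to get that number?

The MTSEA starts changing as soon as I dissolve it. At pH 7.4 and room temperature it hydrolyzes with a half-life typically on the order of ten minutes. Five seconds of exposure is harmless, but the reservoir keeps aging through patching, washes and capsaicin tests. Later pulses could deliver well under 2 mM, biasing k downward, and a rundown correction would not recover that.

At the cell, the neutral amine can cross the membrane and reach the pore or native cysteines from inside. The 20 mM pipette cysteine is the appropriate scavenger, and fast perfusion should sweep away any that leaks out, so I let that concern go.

At the pore, the reagent gives me a rate in inverse seconds, which I then divide by 2 mM. Would I publish the same number if I had happened to choose 0.2 mM? Only if the rate fell tenfold too. If it had already leveled off with concentration, my constant would mostly reflect the dose I picked, and repeating that dose across transfections could never show it.

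Nothing in the protocol says whether it levels off. That has had to be measured, and the data are still sparse: at a TRPV1 pore cysteine, 2 mM MTSEA can drive modification at close to its maximum rate. I can't assume this holds at every site, but comparing 2 mM with 0.1 mM will reveal it here if the slowing falls well short of twentyfold.

I would therefore change the design and record about four cells each at 2, 0.5, 0.2 and 0.1 mM, extending downward if τ barely changes or is too short to resolve. The longer runs make hydrolysis more important, so I'd dilute from an ice-cold water stock just before each exposure. The number for the manuscript is the inverse slope of τ against 1/C, fitted with a free intercept, with its uncertainty taken from that fit.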